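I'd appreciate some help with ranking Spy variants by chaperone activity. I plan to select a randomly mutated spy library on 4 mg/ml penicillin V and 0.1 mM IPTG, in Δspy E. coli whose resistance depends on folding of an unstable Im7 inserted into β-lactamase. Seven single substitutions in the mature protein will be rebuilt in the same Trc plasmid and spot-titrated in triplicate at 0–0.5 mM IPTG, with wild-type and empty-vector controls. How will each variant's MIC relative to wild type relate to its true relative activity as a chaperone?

Let's imagine that our top variant turns out to be no better than wild type once purified, although every plate looked right. What could we have missed? Rebuilding removes host, promoter and copy-number mutations, but none of our controls measures periplasmic Spy. Twice as much protein and twice the activity per molecule could shift the IPTG curve in the same way.

How likely is that here? Our variants share the promoter, ribosome-binding site and signal sequence, so the main routes to higher translation and export are unchanged. A mature-region substitution could slow degradation, but wild-type Spy already accumulates to very high levels, leaving limited room for stabilisation to help. To explain a large resistance gain, we would probably need a substantial rise in abundance, perhaps twofold. That is possible for an individual variant but unlikely to explain the set. Smaller differences could still swap close neighbours in the ranking.

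Next we ask how protection becomes an MIC. Spy helps the Im7 fusion survive and fold, and more active β-lactamase gives more resistance. We therefore expect the right direction, but there is a background MIC without Spy and a ceiling once most of the fusion is rescued. Our IPTG series and empty vector let us find the responsive range between them, where comparisons are informative.

So we should expect higher MICs generally to identify better chaperones for this Im7 client, giving a useful rough ranking. The ratios will not be literal fold changes in activity, and close variants should count as ties. We should compare them at the same subsaturating IPTG concentration, with the empty-vector baseline in view. A periplasmic extract on a gel would catch an abundance outlier, while numerical activities per molecule, or claims about other clients, would need purified protein.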